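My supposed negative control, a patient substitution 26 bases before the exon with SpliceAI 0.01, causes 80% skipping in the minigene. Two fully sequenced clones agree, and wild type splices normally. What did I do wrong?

Probably nothing. You have most likely found a branchpoint variant. Position -26 is well within the usual window, where SpliceAI can miss real effects, and two sequenced clones with a normal wild type make a cloning error very unlikely.

I would follow it up in this order:

1. Run BPHunter or LaBranchoR. A change at the branch adenine, or the thymine two bases upstream, would fit well.
2. Check whether it creates an AG downstream of the branchpoint or interrupts the pyrimidine tract, as either can cause skipping. If neither fits, consider a new silencer site.
3. Sequence the skipped product, then mutate the predicted branch adenine separately in the wild type construct. Similar skipping supports branchpoint loss.
4. Test patient RNA from an expressing tissue, ideally using cultured cells with and without cycloheximide if skipping shifts the frame. Minigenes can exaggerate skipping, so if RNA is unavailable, try a construct with the native flanking exons in a second cell line.

For a replacement negative control, choose a common variant in the same insert with plenty of homozygotes in gnomAD, away from the splice sites and branchpoint.

Tell whoever is interpreting the patient's results, too. If the gene fits the phenotype, this variant deserves reassessment, although the minigene alone doesn't establish pathogenicity.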